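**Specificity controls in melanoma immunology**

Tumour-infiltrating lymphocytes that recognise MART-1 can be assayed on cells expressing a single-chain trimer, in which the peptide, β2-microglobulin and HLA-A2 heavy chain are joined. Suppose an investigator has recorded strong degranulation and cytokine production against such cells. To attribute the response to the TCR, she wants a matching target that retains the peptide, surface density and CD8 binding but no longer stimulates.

The first choice is to replace valine 152 of the mature heavy chain with glutamate. V152E can eliminate activation, whereas most helix substitutions leave enough recognition for sensitive T cells to respond. Published hotspots are unreliable guides across peptides. K66A, for example, may remain stimulatory and may depress surface expression even when the peptide is covalently attached.

Because V152E is established for only two specificities, each new population needs testing. Compare equally bright, high-expressing mutant and wild-type clones in a three-hour coculture, requiring mutant-induced CD107a, IFN-γ and TNF to match untransfected controls.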